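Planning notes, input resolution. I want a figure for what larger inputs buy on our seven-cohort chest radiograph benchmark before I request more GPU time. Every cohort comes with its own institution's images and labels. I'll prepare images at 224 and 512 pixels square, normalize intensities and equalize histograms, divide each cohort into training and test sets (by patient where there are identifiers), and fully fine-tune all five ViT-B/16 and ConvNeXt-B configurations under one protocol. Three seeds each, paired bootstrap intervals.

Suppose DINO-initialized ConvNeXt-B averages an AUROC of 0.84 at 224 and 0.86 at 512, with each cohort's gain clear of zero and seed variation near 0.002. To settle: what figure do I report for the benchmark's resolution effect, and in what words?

A held-out test assumes that test cases are independent of training cases and drawn from the population the claim concerns. Shared scanners and labelling habits could let a model exploit local cues, some of them clearer at 512 pixels. However, each cohort comes from one institution, so recognizing the hospital earns nothing, and both resolutions face the same images and labels. Any remaining cues would limit a claim about new hospitals, but the quantity wanted here is performance on this benchmark.

Independence is less certain where identifiers are missing, since a patient could appear on both sides of the split. To explain the gain, that leakage would have to favour 512 pixels, and it cannot explain the gains in cohorts split by patient. Seed variation is also only a tenth of the difference.

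The figure to report is +0.02 AUROC, with its paired interval and the configuration named: "For fully fine-tuned, DINO-initialized ConvNeXt-B, increasing input size from 224 to 512 pixels raised mean within-cohort test AUROC from 0.84 to 0.86 across seven cohorts, with every cohort's interval excluding zero and seed variation near 0.002." The other four configurations should get their own figures before any average across models is quoted.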